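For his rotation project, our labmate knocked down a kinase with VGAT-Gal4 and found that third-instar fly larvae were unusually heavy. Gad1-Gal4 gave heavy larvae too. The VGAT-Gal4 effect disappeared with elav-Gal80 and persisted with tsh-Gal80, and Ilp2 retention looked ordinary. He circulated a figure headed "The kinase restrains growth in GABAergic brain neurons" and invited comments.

The heading goes beyond the evidence. Every result would also fit VGAT-Gal4 acting through the insulin-producing cells (IPCs), which it labels, and Gad1-Gal4 acting elsewhere, since it omits them. The standard lines differ in larvae, and neither is confined to GABA-positive cells. IPCs are brain neurons, so they would pass both Gal80 tests, and they can apparently change size without altered Ilp2 retention.

He should map both drivers against Ilp2 and GABA staining when the extra growth begins, then weigh sexed Ilp2-Gal4 knockdowns. The key cross introduces Ilp2-LexA and LexAop-Gal80 into the VGAT-Gal4 knockdown, with matched controls for both versions. Losing all the excess weight would implicate IPCs, losing some would suggest multiple sites, and losing none would direct attention elsewhere. As this is a new use of the subtraction, he must confirm that the kinase returns in IPCs, because leftover knockdown can imitate another site.

For now, his heading should name "Gad1-Gal4-expressing cells". Calling them GABAergic requires an intersectional test confirmed by GABA staining.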